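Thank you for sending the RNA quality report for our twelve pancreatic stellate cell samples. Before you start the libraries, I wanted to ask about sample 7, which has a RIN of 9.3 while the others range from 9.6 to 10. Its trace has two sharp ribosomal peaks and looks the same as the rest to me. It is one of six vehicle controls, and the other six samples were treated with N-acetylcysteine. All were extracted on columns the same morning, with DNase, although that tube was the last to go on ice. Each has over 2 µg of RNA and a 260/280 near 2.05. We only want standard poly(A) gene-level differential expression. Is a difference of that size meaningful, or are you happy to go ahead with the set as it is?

I'm happy to go ahead with all twelve as they are. A RIN of 9.3 indicates excellent RNA, comfortably above the 7 or 8 usually required for poly(A) libraries, and the gap between it and the others is not meaningful for gene-level differential expression.

The score can shift by a few tenths between runs of the same sample, so the two sharp ribosomal peaks are the better guide. There is no reason to think the wait for ice did any harm, and your yield and purity are both good.

Sample 7 can stay in as a full vehicle control, with no re-extraction or adjustment for RIN in the analysis. We'll prepare the libraries together from equal inputs, with vehicle and N-acetylcysteine samples interleaved.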